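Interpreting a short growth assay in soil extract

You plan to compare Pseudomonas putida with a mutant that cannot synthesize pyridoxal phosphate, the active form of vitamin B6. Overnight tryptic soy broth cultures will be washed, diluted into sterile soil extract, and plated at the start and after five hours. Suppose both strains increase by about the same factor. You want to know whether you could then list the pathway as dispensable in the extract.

Counts from a five-hour assay come from the first few divisions of cells that were built in another medium. They can reflect that medium as well as the extract. In mouse macrophages, Listeria mutants lacking menaquinone synthesis multiply normally for hours after rich broth but are impaired after limited preculture, probably because the broth-grown cells arrive with a reserve. The same effect is not established for vitamin B6 in Pseudomonas, so compare precultures before listing the pathway. Do this even if your mutant is slow in broth, since the Listeria mutants also grow poorly in aerated rich broth.

1. Choose doses for your strain. In defined medium, titrate a form of B6 that the mutant can use. Pick one concentration that gives full growth and another that clearly restricts yield while providing enough viable cells.

2. Grow mutant and parent in tryptic soy broth and in defined medium at each concentration. The fully supplied defined culture separates the effect of changing medium from the effect of limitation.

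3. Wash the cells and match the inocula by viable count. Calibrate this by plating, because equal turbidity need not mean equal numbers of live cells.

4. Inoculate each preparation into extract with and without added B6.

5. Plate immediately and at five hours. Divide the final count by the starting count, and compare each mutant culture with the parent treated the same way.

6. Act on the pattern. If the mutant also fails after full supply, or adding B6 does nothing, investigate the defined medium, damage from starvation, vitamin uptake or a missing pathway intermediate. If only the limited mutant fails and B6 rescues it, record a requirement that depends on prior supply. If even the limited mutant keeps up in unsupplemented extract, list the pathway as dispensable for those five hours.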